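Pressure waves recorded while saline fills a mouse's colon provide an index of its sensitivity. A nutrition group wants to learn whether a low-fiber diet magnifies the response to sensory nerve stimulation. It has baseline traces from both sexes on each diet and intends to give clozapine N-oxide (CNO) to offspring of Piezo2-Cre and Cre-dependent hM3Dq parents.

The natural first move is to adjust CNO until only the gut responds. Consider, however, how the signal arises.

A neuron is stimulated when it has both receptor and drug. The cross supplies receptor throughout the Piezo2 lineage, including lung afferents, the likely but unproven source of respiratory trouble. Dose changes the strength of stimulation without selecting an organ. A usable dose therefore requires the colonic threshold to lie below the respiratory one. Males have that gap, but none is established in females, which can die at male doses and struggle to breathe above roughly 0.01 mg/kg. Intrathecal delivery also causes dyspnea.

Selectivity must therefore come from receptor placement. Take Piezo2-Cre mice without the hM3Dq allele and inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall. Expression now requires both Cre and a colonic projection. Wait two months, then calculate each animal's change in amplitude after 2 mg/kg intraperitoneal CNO, monitoring breathing.

Finally, zero change could mean failed stimulation or true unresponsiveness, which limited evidence suggests in females. Verify ganglion mCherry and include males as positive controls before comparing diets within each sex.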